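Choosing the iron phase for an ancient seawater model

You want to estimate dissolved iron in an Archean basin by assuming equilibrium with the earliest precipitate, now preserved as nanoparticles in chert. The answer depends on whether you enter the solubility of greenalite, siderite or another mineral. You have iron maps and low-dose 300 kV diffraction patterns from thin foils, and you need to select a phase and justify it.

Secure the identification before modelling. Double diffraction involving the host survives subtraction of quartz spots and can point you to the wrong solubility. Return to the foil and irradiate each selected area, avoiding a tight probe, until the quartz reflections and their secondary spots disappear. Greenalite and siderite amorphize more slowly at 200–300 kV, although the margin is unmeasured, so rehearse on a surplus particle. Index fresh patterns from the surviving crystals. Enter greenalite only if edge-on plates display a superlattice close to 23 Å together with the less distinctive 7.2 Å basal spacing.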